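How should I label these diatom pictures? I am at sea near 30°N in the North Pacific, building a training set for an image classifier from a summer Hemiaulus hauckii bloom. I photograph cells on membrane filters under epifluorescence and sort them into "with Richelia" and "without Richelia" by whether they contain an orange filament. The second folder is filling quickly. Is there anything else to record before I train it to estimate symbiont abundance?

Relabel that second folder "undetermined". In such blooms, Richelia can emit only red and be invisible on membranes while inhabiting practically every host, so your classifier would learn false absences.

Get reference values from a gentle tow. Count living cells on a glass slide, squash them slightly and inspect the dispersed contents with red emission visible. A trichome ending in a heterocyst is a positive, red or orange. For abundance, multiply the average heterocysts per readable host by hosts per litre from filters of known volume. Your classifier can still help count those hosts.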